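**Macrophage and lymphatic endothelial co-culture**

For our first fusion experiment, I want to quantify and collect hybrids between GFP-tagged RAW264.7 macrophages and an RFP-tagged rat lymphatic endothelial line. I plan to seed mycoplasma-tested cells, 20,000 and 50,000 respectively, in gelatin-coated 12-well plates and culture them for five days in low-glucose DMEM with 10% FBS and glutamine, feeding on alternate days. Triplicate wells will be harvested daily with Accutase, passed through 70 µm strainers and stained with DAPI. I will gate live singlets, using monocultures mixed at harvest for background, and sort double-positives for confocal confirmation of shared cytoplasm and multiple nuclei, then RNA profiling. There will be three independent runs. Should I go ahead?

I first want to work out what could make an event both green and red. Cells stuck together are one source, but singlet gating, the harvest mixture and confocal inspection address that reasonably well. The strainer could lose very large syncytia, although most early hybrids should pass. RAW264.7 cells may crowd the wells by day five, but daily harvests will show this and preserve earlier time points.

Macrophages that eat endothelial debris are another source, though confocal imaging should distinguish their red vacuoles from shared cytoplasm.

These backgrounds matter most if real fusion is rare, so I next ask whether the culture will produce many hybrids at all. The cells are simply kept together in their growth medium, and I see no evidence in the plan that this favours fusion. I could not predict the right conditions by reasoning. It has been observed experimentally that RAW264.7 and lymphatic endothelial cells give very few double-positives in 10% FBS, and far more after several days without serum. Stress may be the trigger, but that is unproven, and the evidence comes from a narrow set of cells. With serum throughout, you risk sorting mostly background and concluding that the cells barely fuse.

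I would not go ahead unchanged. After overnight attachment in serum, I would wash three times and move to serum-free low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA through day five, leaving comparison wells in 10% FBS. I would also track viability in starved monocultures, since dying endothelial cells could inflate the count through engulfment. Sorting, confocal confirmation and RNA profiling can then follow as planned.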